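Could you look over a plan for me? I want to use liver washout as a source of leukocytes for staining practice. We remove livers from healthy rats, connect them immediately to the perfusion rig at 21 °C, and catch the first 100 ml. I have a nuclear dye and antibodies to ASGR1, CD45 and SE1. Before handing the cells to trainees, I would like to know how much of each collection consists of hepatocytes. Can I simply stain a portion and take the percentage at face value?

Cells appear in washout as the flow carries off leukocytes and anything loose in the vessels. From a fresh liver, expect mostly leukocytes and well under one percent hepatocytes.

A low early percentage misleads when it is used to grade cold-storage injury, since badly injured livers release intact hepatocytes later. That job calls for perfusate accumulated throughout recirculation. Your livers go straight onto the rig, and you are asking what is in the collection itself, so your plan is sound.

1. Mix the collection and remove a measured portion, because hepatocytes settle quickly.
2. Spin it at 200 g and stain within the hour.
3. Gate intact nucleated cells, and score those positive for ASGR1 but negative for CD45 and SE1 as presumed hepatocytes.
4. Express them as a percentage of the nucleated gate, and record the CD45-positive count to estimate your leukocyte yield.

If the hepatocyte percentage is low, accept it and hand the cells over. You have no need to prolong the perfusion.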